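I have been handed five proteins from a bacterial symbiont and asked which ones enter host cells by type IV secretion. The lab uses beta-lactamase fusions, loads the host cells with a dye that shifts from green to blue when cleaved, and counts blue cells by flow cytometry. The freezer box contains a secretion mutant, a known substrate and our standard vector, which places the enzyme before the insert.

Most people would use that vector alone to keep the presumed C-terminal signals free. But with CyaA, some substrates travel well only when tagged at the C-terminus, and domain relatives can disagree. That evidence is slim, though beta-lactamase could also obstruct delivery, so I will check directly.

I will tag all five at each end separately, under one promoter, verify expression and compare wild type with mutant. Either fusion counts if it repeatedly gives secretion-dependent blue cells above background. A lone negative stays inconclusive however strong its band, and my known substrate must show secretion dependence too.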